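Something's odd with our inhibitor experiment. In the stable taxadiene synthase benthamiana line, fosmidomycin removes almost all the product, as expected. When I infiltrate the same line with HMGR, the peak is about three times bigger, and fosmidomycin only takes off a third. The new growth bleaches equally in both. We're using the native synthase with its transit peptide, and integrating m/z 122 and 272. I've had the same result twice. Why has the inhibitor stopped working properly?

The inhibitor is probably working, and the extra signal probably isn't taxadiene. In benthamiana, HMGR can raise a host compound that shares m/z 122 and 272 and elutes about 0.1 minute before taxadiene on HP-5ms, so they can merge.

Fosmidomycin blocks the plastid MEP pathway that feeds your synthase, whereas HMGR boosts the cytosolic mevalonate pathway. Your numbers fit: with one unit of taxadiene and two of host compound, removing the taxadiene takes off a third. The equal bleaching agrees.

Infiltrate HMGR into wild-type leaves, with an empty-vector control. A peak there cannot be taxadiene. Take full scans and check your peak's leading edge for the host compound's m/z 218, 203, 175 and 147. If present, slow the ramp or change column until a mix of that extract and your original line's resolves, then integrate only taxadiene. Until then, HMGR's effect on yield is undetermined.

Only if the resolved taxadiene still rises would I suspect precursors entering plastids or some cytosolic synthase. Test that using fosmidomycin with and without about 10 µM mevinolin, or carbon-13 mevalonate.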